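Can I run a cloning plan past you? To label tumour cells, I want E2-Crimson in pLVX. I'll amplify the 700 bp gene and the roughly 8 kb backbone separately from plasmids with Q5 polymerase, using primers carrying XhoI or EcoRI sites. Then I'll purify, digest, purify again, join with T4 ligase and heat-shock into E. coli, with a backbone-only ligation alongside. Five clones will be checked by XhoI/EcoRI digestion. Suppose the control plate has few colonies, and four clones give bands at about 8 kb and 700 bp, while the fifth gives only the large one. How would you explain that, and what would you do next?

PCR-based cloning assumes a template that copies faithfully and stays stable in bacteria. pLVX is slightly awkward because its two long terminal repeats can recombine during amplification or growth. However, that would usually remove several kilobases, and your backbones are still about 8 kb, so it is unlikely here. Small changes would escape the gel, though Q5 should leave most clones free of point errors.

The method also assumes that colonies come from your ligation. Without DpnI treatment, intact template can carry through, and incompletely digested backbone can occasionally reclose. Your sparse control plate says this background is low, but it is enough to explain one clone in five.

The likeliest reading is that four clones contain E2-Crimson and the fifth is empty vector, from template carryover or reclosure. A lost restriction site could also give one band, at about 8.7 kb, but I would simply discard that clone. Send two positives for whole-plasmid sequencing to check the insert, junctions and repeats. Grow a verified one in a recombination-reduced strain such as Stbl3, confirm far-red fluorescence by transient transfection, and then package it and transduce your tumour cells.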